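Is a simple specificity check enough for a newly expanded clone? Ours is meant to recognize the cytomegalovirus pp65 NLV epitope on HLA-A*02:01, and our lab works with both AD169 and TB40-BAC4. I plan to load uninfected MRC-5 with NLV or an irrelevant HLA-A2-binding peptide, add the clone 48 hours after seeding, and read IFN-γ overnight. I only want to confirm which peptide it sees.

Yes, that is enough. Strain becomes a concern with infected targets, where an AD169-responsive NLV clone can stay at background if first added two days into TB40-BAC4 infection. That outcome varies among labs and needs checking locally.

Your fibroblasts contain no virus, so neither viral antigen supply nor evasion genes can affect them. Load the peptides shortly before adding the clone, wash, and include unloaded targets and T cells alone. If IFN-γ rises clearly with NLV only, accept the specificity and bank the clone.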